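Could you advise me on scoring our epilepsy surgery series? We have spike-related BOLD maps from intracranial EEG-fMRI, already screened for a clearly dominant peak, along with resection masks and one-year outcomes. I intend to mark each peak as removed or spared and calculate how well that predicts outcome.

Split the spared peaks by whether any other significant cluster was resected, and predict poor outcome only when none was. Electrodes weaken nearby signal and may demote the true focus, so patients who lose a lesser cluster often do well. Call those maps indeterminate, along with near misses whose main cluster was only clipped. Including them can turn a highly reliable failure prediction into one that is right about six times in ten. Test only "peak removed" against "no cluster removed". Evidence is limited and labs disagree, so check the split in your series.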